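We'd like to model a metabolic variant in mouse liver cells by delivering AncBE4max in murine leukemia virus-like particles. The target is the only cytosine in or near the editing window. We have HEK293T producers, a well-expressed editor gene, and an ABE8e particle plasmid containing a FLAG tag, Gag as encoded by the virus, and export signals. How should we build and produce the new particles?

Bystander editing is the customary worry, but your target has no neighbouring cytosines to convert. I'd look instead at the fact that two genes of different origins will become one translation unit. Tuning one for the host doesn't make up for the other, and the less suitable sequence can determine how much protein you get.

Your editor is already well expressed, but viral Gag probably isn't as well suited to this job. ABE8e may be fast enough to manage on a thin supply. After a straight swap, you could recover needlessly few variant cells and decide that the locus resists cytosine editing.

Because native Gag can restrict AncBE4max packaging, order that segment with human-optimized codons, which approximately doubles the editor in a preparation. The mouse cells receive finished protein, so their codon preferences don't matter. Preserve Gag's amino acids, along with the tag, cleavage site, export and localization signals and your editor sequence. Don't recode the Gag-Pol helper.

Build the straight swap too, as your reference. For each version, transfect a 75 cm² flask with 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid. Assay FLAG and p30 capsid by ELISA, taking the ratio as your measure of loading. Then run dose curves, and choose between the formulations at a matched dose, using your target and a few control sites.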